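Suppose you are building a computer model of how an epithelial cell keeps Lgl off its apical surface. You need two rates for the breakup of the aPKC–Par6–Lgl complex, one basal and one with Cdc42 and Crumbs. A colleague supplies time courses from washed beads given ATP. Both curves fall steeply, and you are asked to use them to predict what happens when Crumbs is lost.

Use those rates and your model will say that Crumbs hardly matters. But washing can pull ADP out of a stalled kinase, so ATP enters without waiting for the exchange that regulators are thought to accelerate. Your basal rate comes out too high.

Ask for new curves before adding hypothetical partners. Have the beads preincubated with 10 µM ADP and 10 mM magnesium chloride, then given 100 µM ATP with or without regulators, with no intervening wash and equal ADP throughout. Basal release should fall relative to unloaded beads. Fit the loaded curves, and label ADP occupancy in cells as an assumption.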